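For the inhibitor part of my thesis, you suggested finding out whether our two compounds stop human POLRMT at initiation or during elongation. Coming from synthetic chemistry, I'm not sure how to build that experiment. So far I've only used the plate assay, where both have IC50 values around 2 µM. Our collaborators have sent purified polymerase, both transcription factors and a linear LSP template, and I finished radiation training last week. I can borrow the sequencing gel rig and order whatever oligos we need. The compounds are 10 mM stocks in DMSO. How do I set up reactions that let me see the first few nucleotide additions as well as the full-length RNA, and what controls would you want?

Use the 5′-32P-labeled RNA trinucleotide AAA, matching LSP +1 to +3, and compare adding compound before initiation with adding it to stalled elongation complexes. Avoid AA, which slips or forms dead-end AAG, and AAG itself, which looks better anchored but primes poorly. Order AAA with a 5′ hydroxyl, label with T4 polynucleotide kinase, then heat-inactivate the kinase.

Start with 100 nM template, 200 nM TFAM, 500 nM each of POLRMT and TFB2M, and 5 µM primer in 20 mM Tris pH 8, 10 mM magnesium chloride, 1 mM DTT and 0.1 mg/mL BSA, keeping salt below 50 mM. Preincubate ten minutes with 0.2, 2 or 20 µM compound.

Add 100 µM NTPs, using subsets chosen from the template sequence for the first additions (GTP alone gives AAAG) and all four for run-off. After 2, 5 and 15 minutes at 32 °C, quench in formamide/EDTA, heat, and run on 20 to 23% urea gels, using 10% for long run-offs.

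For elongation, order a template whose first requirement for one NTP falls around +20. Stall without that NTP, add compound, then chase for 10 seconds to 5 minutes, including heparin titrated to block reinitiation. Fewer early products with a normal chase indicates initiation, while a slower chase shows elongation inhibition.

Keep DMSO at 1% throughout. Include vehicle, primer-only, no-template and no-TFB2M lanes, plus IMT1B as a reference inhibitor. Repeat with 0.01% Triton X-100 to check for aggregation, and lower the NTPs if potency disappears, since they may compete.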